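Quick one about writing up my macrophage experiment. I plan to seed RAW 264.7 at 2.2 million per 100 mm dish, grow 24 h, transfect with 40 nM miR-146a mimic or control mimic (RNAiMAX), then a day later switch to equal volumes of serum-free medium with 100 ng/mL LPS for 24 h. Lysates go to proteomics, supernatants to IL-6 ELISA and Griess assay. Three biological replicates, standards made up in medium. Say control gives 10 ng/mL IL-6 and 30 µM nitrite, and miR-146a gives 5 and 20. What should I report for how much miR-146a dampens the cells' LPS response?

Report that miR-146a lowered IL-6 by 50% (10 to 5 ng/mL) and nitrite by about 33% (30 to 20 µM) relative to control mimic after 24 h of LPS. Give the two separately, since they measure different outputs, and describe nitrite as an index of nitric oxide production.

I did consider whether the miR-146a dishes might simply contain fewer living cells. However, both groups get the same lipid, RNA dose, serum withdrawal and LPS, so the main sources of toxicity are shared. To account for your numbers, the miR-146a sequence itself would have to remove a third to a half of the cells, which I wouldn't expect at 40 nM over two days. A loss that large would also be evident in the dishes and in the protein yields you measure for proteomics. Fewer cells alone would lower both readouts by roughly the same fraction, and even if you attributed the whole nitrite drop to cell number, IL-6 per cell would still be down by a quarter.

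Ordinary regulation explains the result well. miR-146a represses IRAK1 and TRAF6, which carry the signal from TLR4 to NF-κB, and both IL-6 and iNOS depend on that pathway. A partial reduction in each is what you would expect. Equal seeding and medium volumes make the concentrations directly comparable, and your standards account for the medium.

For the write-up, calculate the ratio of miR-146a to control within each biological replicate, show all three points with their mean and spread, and use a paired test on the log concentrations if the dishes were run in pairs. You could write: "In LPS-stimulated RAW 264.7 cells, miR-146a mimic reduced IL-6 secretion by 50% and nitrite accumulation by 33% compared with control mimic (n = 3)."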